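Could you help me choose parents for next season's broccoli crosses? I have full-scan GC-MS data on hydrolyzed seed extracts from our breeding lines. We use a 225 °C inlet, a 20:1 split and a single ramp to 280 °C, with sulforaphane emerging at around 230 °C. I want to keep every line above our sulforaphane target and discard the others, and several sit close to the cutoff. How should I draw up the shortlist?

Elution at 230 °C stands out, because sulforaphane can decompose inside a column that hot, potentially misplacing borderline lines. First, plot m/z 113 across a pure standard's run. Look just before sulforaphane for a broad hump of 3-butenyl isothiocyanate, whose normal early peak won't reveal this loss. Keep your inlet settings, but hold the oven at 150 °C until sulforaphane has emerged. Evidence across instruments is thin, so compare internal-standard response ratios under both programs. Once the hump is absent, recalibrate, remeasure and select your parents.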